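When a thin, wet film of E. coli sits on metallic copper for 30 minutes, the log reduction shows no detectable decline as the inoculum rises from about 10^5 to 10^9 cfu/mL. This matters when a surface-killing assay, such as an ISO 22196-style test, leaves too few survivors to count. You might avoid a dense inoculum, expecting the cells to bind the copper and protect one another, but that assumption can cost you a useful measuring range. One possible reason the kill holds up is that the metal replenishes ions and kills by contact, so it is not used up like a fixed dose. Alternatively, assay scatter or detection limits may hide modest protection.

1. Raise the inoculum density as a workable way to get more survivors. The log reduction, R, is log10(control count / copper count), using inert control coupons incubated equally long. As long as R holds steady, ten times as many cells give ten times as many survivors. One workable condition is 400 µL at 2 × 10^8 cfu/mL in 1/500 nutrient broth, under a 4 × 4 cm plastic cover, kept humid at 35 °C. Report the raised density as a modification of the standard.

2. Keep the pre-culture method the same. Liquid-grown cells are harder to kill on copper than agar-grown cells, so switching to broth to obtain more cells could look like protection by density.

3. Results on density differ between labs, so check your own assay. Expose the same replicate cultures at your usual and intended densities side by side, with matched inert controls, for one contact time short enough to leave countable survivors at both. A change in R beyond replicate scatter means that density matters in your assay.

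4. Change the contact time if you need a different R. Longer exposure kills more, although time sets R only loosely. For a kill of roughly three to five logs with liquid-grown cells, 30 to 90 minutes is a starting range to adjust.

The density result applies to E. coli ATCC 8739 in wet films on 99.9% copper at 35 °C for 30 minutes. It isn't established across pre-culture methods, or for other contact times, strains, dry assays, copper solutions, alloys or coatings. If the standard inoculum already gives countable survivors, or you need strict compliance with the standard, keep it. Otherwise, for E. coli in wet films on metallic copper, plan on a denser inoculum grown the same way, and expect more survivors at a roughly similar log reduction.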